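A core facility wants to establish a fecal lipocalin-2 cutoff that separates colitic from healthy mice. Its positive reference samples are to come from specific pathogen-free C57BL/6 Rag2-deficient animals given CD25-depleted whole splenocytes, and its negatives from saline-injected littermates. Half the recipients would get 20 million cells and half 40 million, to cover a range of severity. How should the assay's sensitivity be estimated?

Sensitivity is the number of diseased mice testing positive divided by the number truly diseased. Putting all recipients in the denominator assumes that every inoculum produces colitis, so trace how each group arises.

Twenty million splenocytes contain about 3 million conventional CD4 cells and inflame the colon severely. Forty million contain about 6 million, and a pool of that size prevents colitis provided that B cells and surviving CD25−Foxp3+ Tregs are both transferred with it. Here they are.

Half the intended positives would therefore be healthy. If s is the true sensitivity and f the false-positive rate, then approximately:

apparent sensitivity = 0.5s + 0.5f

Even a perfect assay would seem to miss about half the cases. Lowering the cutoff to capture them would then misclassify normal animals.

The correction belongs at the injection stage. Give every recipient 20 million cells intravenously, and remove B cells from any graft meant to carry more T cells. Monitor closely, and collect feces and colons on day 28 or at an earlier humane endpoint. Then calculate sensitivity using the mice whose colitis is confirmed by blinded histology.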